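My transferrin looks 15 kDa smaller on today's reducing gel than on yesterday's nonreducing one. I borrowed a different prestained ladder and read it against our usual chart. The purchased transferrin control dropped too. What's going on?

The borrowed ladder is almost certainly the cause, because you're reading it against a chart for a different product. Prestained ladders differ in their band sizes and reference colours, so it's easy to be one band out. Your purchased control moved too, which argues against anything being wrong with your prep.

Reduction wouldn't explain the drop. Transferrin has 19 disulphides that keep it compact, so it normally runs faster without reductant and moves up to about 75 to 80 kDa with it.

Get the manufacturer's chart for the borrowed ladder and reread today's image, using the values for your gel and running buffer, since prestained markers have different apparent sizes in Tris-glycine, MOPS and MES. If your sample lines up with the control at about the right size, there's no need to repeat anything.

If it still looks low, run both ladders on one gel, ideally with an unstained standard, alongside reduced and nonreduced sample and control. Use fresh reductant and leave an empty lane between the two sets, because it can diffuse sideways. Trust the unstained standard if the ladders disagree.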